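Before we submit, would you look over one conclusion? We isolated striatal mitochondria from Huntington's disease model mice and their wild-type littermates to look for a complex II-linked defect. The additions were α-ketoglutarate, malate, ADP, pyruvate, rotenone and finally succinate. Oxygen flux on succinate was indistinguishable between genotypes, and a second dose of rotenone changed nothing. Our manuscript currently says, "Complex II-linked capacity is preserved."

That sentence needs another experiment. Even complete inhibition by rotenone leaves transamination working, so your α-ketoglutarate can favour oxaloacetate, which restrains succinate dehydrogenase. Both genotypes may have been held to the same low flux, and a deficit of roughly a fifth could pass unnoticed.

The essential step is to switch to glutamate, which draws oxaloacetate off. Give fresh mitochondria 10 mM glutamate, 2 mM malate, 2 mM ADP and 10 mM pyruvate. Follow with about 1.5 µM rotenone and 10 mM succinate, checking that each is sufficient, and add atractyloside once you have the plateau.

Because the evidence is slim and the mechanism unconfirmed, run your existing protocol alongside. For each preparation, calculate 1 − (succinate flux with α-ketoglutarate / succinate flux with glutamate). Compare genotypes under each condition, then cross-check with glutamate present and succinate added before rotenone.

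If they still match, your claim is supported. If you must submit now, write, "Succinate-supported respiration was similar in the presence of α-ketoglutarate, malate and rotenone, although inhibition may have masked a difference."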